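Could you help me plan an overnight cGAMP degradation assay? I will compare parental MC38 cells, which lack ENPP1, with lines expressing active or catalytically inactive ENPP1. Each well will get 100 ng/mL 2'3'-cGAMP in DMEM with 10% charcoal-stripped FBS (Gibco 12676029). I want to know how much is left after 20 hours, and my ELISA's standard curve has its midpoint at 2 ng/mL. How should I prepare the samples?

Start the parental and inactive-enzyme samples at 1:50, as though all the cGAMP were still there. It survives overnight on both lines in this serum, so a small dilution chosen to allow for breakdown by serum could put them off the curve. Cells with active ENPP1 do degrade it, so run less diluted samples for that line too, perhaps 1:10 and 1:2.

Check your lot beforehand. Put 100 ng/mL cGAMP in replicate wells with no cells or inhibitor, with and without 10% serum, and sample at time zero and after 20 hours at 37 °C. If only the serum wells lose cGAMP, change lots. If the serum-free wells lose it too, look at your handling and the ELISA.

This serum probably has little degrading activity, though whether stripping, the source lot or other processing is responsible is unsettled.

If neither set falls by more than the replicate scatter, keep the serum in and go ahead without a protective inhibitor, which would block the very activity you are comparing.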